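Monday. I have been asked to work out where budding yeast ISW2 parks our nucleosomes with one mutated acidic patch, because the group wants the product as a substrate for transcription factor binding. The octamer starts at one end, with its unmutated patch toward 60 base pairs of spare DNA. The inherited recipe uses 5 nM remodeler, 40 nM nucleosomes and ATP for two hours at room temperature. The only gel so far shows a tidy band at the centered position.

Before I call that band the product, I should think about direction. ISW2 has an ISWI motor, so it may keep moving the octamer toward the good patch, with the middle merely on the way. We have eight nucleosomes per enzyme. Under that kind of shortage, ACF can center promptly and then take overnight to days to move on. Our binding substrate could be a half-finished reaction.

I therefore need the whole week. I will take 0, 1, 4, 16 and 60 minutes and 4 hours today, followed by 17, 48 and 90 hours. A second tube gets 100 nM ISW2, with 15- and 30-second samples too, to show the likely destination early. Symmetric wild type and a tube lacking ATP stay out until Friday.

If the two enzyme levels disagree, I will suspect that the dilute one is unfinished and try fresh ATP and fresh enzyme separately. I will name a position only after well-separated late lanes match the enzyme-rich tube and cross-linking locates the octamer. I am borrowing qualitative timing from Drosophila ACF, so this run must establish whether yeast behaves similarly.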